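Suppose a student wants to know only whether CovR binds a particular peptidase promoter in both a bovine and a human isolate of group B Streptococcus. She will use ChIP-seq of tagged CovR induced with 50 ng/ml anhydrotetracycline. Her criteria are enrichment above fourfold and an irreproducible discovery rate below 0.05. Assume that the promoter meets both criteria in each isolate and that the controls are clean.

**1. When can a comparison at one low dose mislead?**

It can mislead when a peak is missing from one strain and is taken as evidence of strain-specific binding. Shared sites can fall below the cutoff. Unequal phosphorylation can hide sites in either strain, though a given gap might also come from less tagged protein or poorer ChIP recovery. Findings on phosphorylation vary among laboratories, so anyone making that claim should test their own strains with two doses, Western and Phos-tag blots, and a comparison of individual sites.

**2. Does that concern apply to her promoter?**

No. The error consists of overlooking binding, and her promoter passes in both isolates. A site counts as shared once it passes in each strain at either dose, so a second dose could not change her answer. Even a large difference in total peak numbers would leave it intact.

**3. What should she conclude?**

CovR binds the promoter in both isolates under these conditions. She should record the site as shared, with no further sequencing.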